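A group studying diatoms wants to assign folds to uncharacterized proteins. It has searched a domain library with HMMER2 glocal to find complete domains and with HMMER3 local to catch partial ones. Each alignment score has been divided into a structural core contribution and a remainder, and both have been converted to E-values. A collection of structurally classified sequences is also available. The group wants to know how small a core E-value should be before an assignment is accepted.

These values arise in two stages: a program selects alignments to report, and rescoring then keeps their core contribution. Glocal alignment spans the whole model, including badly fitting loops, so removing loop penalties might seem to flatter HMMER2's errors most. Yet HMMER3's errors tend to look more significant, probably in part because they were already selected as high-scoring fragments.

The quantity to control is thus P(core E ≤ t | wrong superfamily, reported by program p). Since it depends on p, it must be estimated twice.

Search the classified sequences against the full library with both programs and rescore. Link every superfamily to all its models, and count matches to other models as wrong. If program p reports N wrong hits and n(t) of them pass t, the estimate is n(t)/N. Take the largest t that keeps this within your tolerance, and report both counts.

To admit about a tenth of reported errors, expect roughly 3.5e-4 for HMMER2 and 1e-6 for HMMER3. These starting points are not widely tested, so verify error rates and sensitivity on superfamilies excluded from calibration.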